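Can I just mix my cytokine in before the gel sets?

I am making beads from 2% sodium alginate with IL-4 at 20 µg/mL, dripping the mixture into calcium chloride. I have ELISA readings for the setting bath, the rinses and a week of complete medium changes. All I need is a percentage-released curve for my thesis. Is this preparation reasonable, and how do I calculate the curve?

Mixing cytokine in before gelation is the usual route, and its weakness appears in radical photocuring, where dilute protein can become almost undetectable. With photocured PEG diacrylate, you would make blank gels and soak the cytokine in later. Your alginate sets through calcium binding, which generates no radicals, so carry on as you are.

Subtract the IL-4 in the bath and rinses from the amount added to get the starting load. Multiply each medium concentration by its collected volume, and plot the accumulating mass as a percentage of that load.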